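Dear Student,

As doubly charged ions, manganese has 23 electrons and zinc has 28. An enzyme made in bacteria can keep manganese even when only zinc is added. Tell the crystallographic software that the metal is zinc, and it obligingly reports a site about four-fifths full, with a perfectly respectable fit.

Neutron scattering from oil and water mixed with sugar surfactants is similarly obliging. The usual model allows a single blurred boundary, probably missing a layer of bulky headgroups, and returns too much interfacial area. Whenever we dictate part of an answer wrongly, the remainder bends to compensate.

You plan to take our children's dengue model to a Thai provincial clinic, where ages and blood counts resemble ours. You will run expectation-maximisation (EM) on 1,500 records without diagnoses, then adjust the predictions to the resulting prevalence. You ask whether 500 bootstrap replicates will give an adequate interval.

Look first at what you are dictating. EM takes it that children with and without dengue look exactly as they do here. That is your zinc, and prevalence is your occupancy. Clinic differences are probably why EM commonly runs about a fifth too high for dengue, though your error could differ. Every replicate inherits the assumption, so you could get a narrow interval around the wrong value.

Please measure prevalence from confirmed diagnoses before adjusting anything, as the crystallographer identifies the metal before refining. Have 400 consecutive eligible children tested, irrespective of score. Your 95% margin is then 1.96 times the square root of π(1 − π)/400, where π is the confirmed proportion, or about five percentage points. Adjust with that figure, and keep EM only as a sensitivity analysis.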